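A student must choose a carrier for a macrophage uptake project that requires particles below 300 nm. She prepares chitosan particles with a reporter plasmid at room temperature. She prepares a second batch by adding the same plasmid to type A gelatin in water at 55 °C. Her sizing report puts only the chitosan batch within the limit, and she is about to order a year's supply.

Question 1: Does the report justify ruling out gelatin?

It does not. Mixing at 55 °C can roughly double particle diameter and widen the distribution, so her procedure put gelatin at a disadvantage.

Question 2: What should she do before ordering?

She should dissolve the gelatin hot, bring both solutions to 37 °C, vortex them together for one minute and decide from the new sizes.

Question 3: When would further heating help?

After assembly, four cycles of 30 minutes at 55 °C and 5 minutes at 0 °C improve stability in medium without crosslinkers.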